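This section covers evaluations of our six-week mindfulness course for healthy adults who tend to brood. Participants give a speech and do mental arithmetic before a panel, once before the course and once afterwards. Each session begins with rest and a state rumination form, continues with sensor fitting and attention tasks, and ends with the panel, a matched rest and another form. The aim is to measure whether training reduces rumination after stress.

1. Also rate rumination immediately before the panel, because scores can sink beforehand and conceal a rise.

2. Compare final scores with both earlier ratings at each session before claiming a lost or reversed response. On repetition, almost nobody may reliably exceed the resting baseline, and roughly a third of brooders may fall reliably below it.

3. Never substitute pulse or distress, since both can rise without rumination.

4. Pilot both sessions without training, because this guidance rests on narrow evidence and repetition could mimic a benefit.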